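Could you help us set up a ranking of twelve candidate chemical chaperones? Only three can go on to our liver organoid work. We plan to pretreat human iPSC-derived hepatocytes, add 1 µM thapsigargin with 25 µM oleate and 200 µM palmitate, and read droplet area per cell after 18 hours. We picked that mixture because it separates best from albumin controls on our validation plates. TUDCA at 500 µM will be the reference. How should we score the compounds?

Settle the palmitate dose before scoring anything. Your strongest mixture can completely obscure TUDCA's benefit, so you could discard useful chaperones and advance compounds that lower fat by other routes.

First, pilot 0, 50, 100 and 200 µM palmitate, keeping your oleate. At each dose, measure fatty acids alone (F), with thapsigargin (S), and with thapsigargin after TUDCA (R). Include fatty acids with TUDCA too. The window that matters is S − F, because separation from albumin includes fat that needed no stressor.

Screen at the lowest dose where that window is clear and TUDCA rescue repeats. Expect 0 or 50 µM, although evidence across donor lines is lacking.

Then rank candidates by (S − R)/(S − F), using each candidate's value as R and same-plate controls. Exclude treatments that lose nuclei, and flag those that also reduce lipid without thapsigargin. Before advancing your three, check that they lower CHOP and spliced XBP1 at about 4 hours, since less fat does not by itself establish relief of ER stress.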